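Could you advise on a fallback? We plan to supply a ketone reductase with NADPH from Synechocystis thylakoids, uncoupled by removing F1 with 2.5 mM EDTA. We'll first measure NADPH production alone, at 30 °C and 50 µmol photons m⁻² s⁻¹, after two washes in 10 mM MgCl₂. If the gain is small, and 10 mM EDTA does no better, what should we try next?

Most people would blame leftover chelator, but your two magnesium washes take care of that.

I would ask what else comes off when you extract one protein from a membrane's surface. Loosely held parts tend to leave while the sturdy core looks fine. A small RNA can likewise drop off ribosomes during lysis and centrifugation, though the ribosomes themselves come through beautifully.

Your loose parts are the phycobilisomes, the light-harvesting antennae. In light this dim, losing them slows electron flow, so you could abandon uncoupling when it is actually working.

EDTA removes these antennae along with F1, which stalls the gain near 35%. Strip thoroughly, with 10 mM for an hour at 4 °C followed by sonication, then wash and add back purified phycobilisomes. Per milliliter, mix membranes containing 5 µg chlorophyll with antennae containing about 18 µg phycocyanin and 9 µg allophycocyanin. Leave them for 20 minutes in darkness at room temperature, and pellet. Reconstitute unstripped controls too, and expect about twice their rate.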